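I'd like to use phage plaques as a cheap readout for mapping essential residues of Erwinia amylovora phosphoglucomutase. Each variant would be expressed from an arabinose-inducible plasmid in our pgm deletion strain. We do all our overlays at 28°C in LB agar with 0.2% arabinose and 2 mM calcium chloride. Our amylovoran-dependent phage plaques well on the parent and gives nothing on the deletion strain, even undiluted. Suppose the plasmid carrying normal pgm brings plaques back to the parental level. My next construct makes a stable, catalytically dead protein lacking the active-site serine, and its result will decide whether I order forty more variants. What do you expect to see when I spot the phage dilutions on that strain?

The deletion strain gives nothing even with undiluted phage, and normal pgm on the plasmid restores plaquing. Both results come from the same overlay conditions, so the system has a clean floor and a working ceiling.

A plaque does not measure phosphoglucomutase directly. It requires enough surface amylovoran for repeated rounds of infection, which in turn requires sugar nucleotides made from glucose 1-phosphate. The question is whether anything could supply that precursor when the enzyme is present but dead.

Arabinose is the obvious extra sugar, but its metabolism feeds the pentose phosphate pathway and reaches hexose phosphates on the wrong side of the block. Traces of galactose in LB, or a related phosphomutase with side activity, could in principle bypass Pgm. However, the deletion strain already has the same medium, inducer and other enzymes, and it remains resistant. Calcium is also common to every plate, so it offers no new route to infection.

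The mutant protein itself is the real difference. The active-site serine carries the phosphate that is handed to the substrate, so removing it disables the normal cycle. Overexpression can let a feeble enzyme make enough receptor for plaques, which matters for later partial mutants, but it cannot amplify activity that is absent. I see no reason for a folded, inactive protein to restore polysaccharide synthesis by itself. Recombination should not repair it either, provided the chromosomal deletion removes that part of the gene.

Concentrated lysate can sometimes mark a lawn without productive infection, through enzymes or killing on contact. The blank undiluted spot on the deletion strain argues against that here, since the new strain should have essentially the same surface.

I expect an unbroken lawn at every dilution, including the undiluted spot, just like the deletion strain, and I am quite confident of that. I would spot it alongside the normal pgm strain from the same phage dilutions. If that control plaques and the mutant does not, I would order the forty variants, reading the screen as a test for severe loss of function.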